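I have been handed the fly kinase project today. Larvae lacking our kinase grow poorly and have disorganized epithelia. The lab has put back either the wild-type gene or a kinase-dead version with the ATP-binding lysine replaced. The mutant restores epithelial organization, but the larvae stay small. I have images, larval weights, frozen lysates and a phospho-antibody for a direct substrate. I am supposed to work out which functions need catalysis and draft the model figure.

I am tempted to draw growth as catalytic and epithelial organization as scaffolding. But that assumes the mutant has no activity, and I have only its label to go on.

Mammalian LKB1 makes me cautious. Its lysine mutant, K78I, is called kinase-dead yet reportedly keeps about a tenth of normal activity. It can restore nearly normal transcription and anti-PD-1 sensitivity while failing to restrain tumor growth. Inactive D194A leaves transcription looking like the knockout. So my small larvae don't prove inactivity, since growth might just be the more demanding function. I can't assume our mutant leaks, either. I need to measure it.

First, I will make an allele lacking the magnesium-binding aspartate and compare it with empty vector, wild type and the lysine mutant, all in null flies, with transgene protein levels matched.

Second, I will blot for substrate phosphorylation in all four. Diluting wild-type lysate into null lysate will tell me whether I can see well below 10% of normal signal. The new allele has to match empty vector to count as inactive.

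Third, I will calculate (mutant − empty vector)/(wild type − empty vector) separately for weight and epithelial score. Responses can saturate, so this fraction won't tell me enzyme activity.

Fourth, I will read the alleles together. If the lysine mutant is partly active and it alone rescues, a little catalysis probably suffices. If neither rescues, more is probably needed. If both rescue, I have support for kinase independence.

Fifth, I will check localization and partner binding wherever rescue fails, because a damaged protein could lose scaffolding too. Rescue by a constitutively active substrate would strengthen a catalytic explanation.

For now, the legend will say that the split is consistent with different activity thresholds and that scaffolding remains untested.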